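# Comparing aggregation scans in detergent

When you compare thermal aggregation scans of a membrane protein with micelles in large excess, you might expect a matched detergent-to-protein ratio to give the same midpoint, or a lower one in the more concentrated sample. Yet for a refolded variant of the human channel VDAC3 in the detergent LDAO, raising both concentrations together raises the midpoint.

At a molar ratio of about 8,500:1, the midpoint climbs linearly from 0.5% to 2% LDAO (2.5 to 10 µM protein) and responds nonlinearly above that. At a fixed 1% LDAO, the usual expectation holds: raising protein from 5 to 25 µM lowers the midpoint. One plausible guess is that extra detergent protects more than extra protein harms, although different starting states after refolding or denaturant carryover could also contribute.

This behavior is known from a single variant, His-tagged C2,8,122,229A, at pH 7.2. Whether it extends to other proteins, detergents or ratios isn't established, so check before relying on ratio matching.

1. **Run both a fixed-detergent series and a fixed-ratio series.** For a similar system, try 5–25 µM protein in 1% LDAO, then 2.5–20 µM protein with LDAO rising proportionally from 0.5% to 4%. Choose a range where midpoints change steadily and the unheated protein is well folded, with few oligomers. Below 8,500:1, expect less β-sheet and many oligomers, in amounts that vary between preparations. At 0.5% LDAO, secondary structure differs even at the matched ratio.

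2. **Hold protein concentration, detergent concentration and heating rate fixed across variants.** Start at 5 µM protein, 1% LDAO and 1°C/min. Faster heating raises the midpoint, linearly up to about 2°C/min and nonlinearly beyond. Above 2% LDAO at 5°C/min, a scan ending at 95°C detects no aggregation and gives no midpoint. Your conditions are working if at least three independent preparations agree closely enough to resolve differences between variants. Because aggregation is irreversible, report each midpoint with its conditions.

3. **Test ratio matching if your samples must differ in concentration.** Make independent preparations at your lowest and highest concentrations with the same ratio, folding and diluting them as you would your real samples. Match the buffer, including residual denaturant and reductant, and scan at one heating rate.

If those midpoints agree, and their scatter is well below the differences you need to resolve, ratio matching is adequate over that range. Otherwise, fix both absolute concentrations in every comparison.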